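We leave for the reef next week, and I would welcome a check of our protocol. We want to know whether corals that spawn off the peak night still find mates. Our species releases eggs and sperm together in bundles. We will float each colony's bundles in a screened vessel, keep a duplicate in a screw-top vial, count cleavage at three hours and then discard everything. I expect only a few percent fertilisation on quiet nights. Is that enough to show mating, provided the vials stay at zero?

It is not enough, so please keep the embryos. If your coral can fertilise its own eggs, a quiet night could yield a few percent without any mate, even while the vials stay at zero. You need the larvae's DNA to tell.

Pack rearing plates and tissue preservative. Biopsy every donor and gravid neighbour, and note when each spawns. Move embryos into individual wells no later than the four-cell stage, and preserve them after roughly 36 hours.

Keep the vials and remaining eggs for another look at six hours. Selfing can lag by hours and escape your planned count. Little is known about how general this is, but newly cleaving eggs in a closed vial would point to it.

Back home, type offspring and adults at several hundred SNPs. Include the mother among possible fathers, allow for miscalls and unsampled colonies, and require non-maternal alleles before accepting an outcross. For each night, report overall fertilisation times the outcrossed share of typed larvae. If money is short, sequence the quiet nights first.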